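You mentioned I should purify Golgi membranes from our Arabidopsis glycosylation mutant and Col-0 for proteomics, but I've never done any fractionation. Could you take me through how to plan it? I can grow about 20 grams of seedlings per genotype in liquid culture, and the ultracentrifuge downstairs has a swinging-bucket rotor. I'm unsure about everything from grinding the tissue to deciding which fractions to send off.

I'd enrich Golgi on a sucrose step gradient and choose fractions by immunoblot. Practice on Col-0 first, then aim for four independently grown replicates of about 5 g per genotype, if the pilot yields enough.

1. Keep everything cold. Chop fresh, blotted seedlings with razor blades, then grind gently in 2 mL/g of 50 mM HEPES pH 7.5, 0.4 M sucrose, 1 mM EDTA, 1 mM DTT and protease inhibitors. Avoid freezing and detergent.
2. Filter through Miracloth and spin at 5,000 g for 15 minutes. Save some supernatant as input.
3. Layer the rest over 1.6 M buffered sucrose and spin at 100,000 g for 90 minutes. Have someone show you how to fill and balance the tubes.
4. Remove the liquid above the membrane band, overlay with 1.1, 0.75 and 0.25 M sucrose, and spin at 100,000 g for two to three hours.
5. Collect 1 mL fractions, expecting Golgi around the 0.75/1.1 M interface. Dilute fivefold and pellet at 100,000 g for an hour.
6. Blot for Golgi (RGP1), ER (BiP), plasma membrane (H+-ATPase) and plastids (Lhcb).
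7. Send the fractions with the best Golgi-to-ER ratio, plus inputs. About 20 µg usually suffices, but ask the facility.

Blot both genotypes, since the mutation could shift Golgi density. If ER overlaps badly, try a continuous gradient.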